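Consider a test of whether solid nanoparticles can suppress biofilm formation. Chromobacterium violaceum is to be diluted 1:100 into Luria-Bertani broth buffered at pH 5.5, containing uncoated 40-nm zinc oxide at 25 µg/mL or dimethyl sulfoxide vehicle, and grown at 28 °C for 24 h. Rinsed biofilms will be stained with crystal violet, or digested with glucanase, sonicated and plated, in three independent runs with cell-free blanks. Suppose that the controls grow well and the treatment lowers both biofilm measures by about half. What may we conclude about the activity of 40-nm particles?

Let's follow one zinc oxide particle into the broth. It is 40 nm across, has no coating, and meets protons at pH 5.5. These attack its surface, releasing zinc ions and water. In unbuffered water the pH would rise and slow the process, but our buffer keeps replacing the protons, while amino acids and peptides bind the released zinc and encourage further dissolution.

How much could dissolve? Our 25 µg/mL amounts to about 0.3 mM zinc. For particles to persist, the broth would have to saturate below that, yet zinc oxide's solubility at this pH is orders of magnitude higher. Aggregation or adsorbed broth components might slow things, but we would roughly expect most of the solid to disappear within minutes to a few hours. If the buffer is phosphate, some zinc may reprecipitate as zinc phosphate, which is no longer our test material either.

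Now let's follow a bacterium. It spends its first hours adapting and dividing, and builds most of its biofilm later. By then it is experiencing dissolved and complexed zinc, with few if any original particles. A few tenths of a millimolar zinc could plausibly alter attachment, signalling or growth. Agreement between crystal violet and plate counts supports a real reduction, but neither those measures nor the vehicle control identifies the form of zinc responsible.

We can conclude that adding zinc oxide halves biofilm under these conditions, most likely through dissolved zinc, but we cannot credit solid 40-nm particles. We should run about 0.3 mM zinc chloride or sulfate in the same broth, expecting a similar reduction, and measure dissolved zinc over time by ultrafiltration. To test the solid itself, we need a medium in which it demonstrably persists, probably at neutral or slightly alkaline pH, with a salt control matched to the zinc released.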